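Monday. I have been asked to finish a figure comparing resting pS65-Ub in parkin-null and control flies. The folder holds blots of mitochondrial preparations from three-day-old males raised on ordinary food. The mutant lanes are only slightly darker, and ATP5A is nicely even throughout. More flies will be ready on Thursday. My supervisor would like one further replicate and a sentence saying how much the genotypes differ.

These lanes come from grinding flies, throwing away a slow pellet and collecting a faster one, so they show only what survived that selection. In parkin nulls, the mark is mostly on bloated, disrupted muscle mitochondria. Those might sink with the debris or shatter into pieces too small to collect. Neither route is proven, but the preparation can conceal most of the difference. Even ATP5A cannot reassure me, because the affected organelles have little of it.

Another replicate would repeat the bias. I need to dissolve the membranes before I throw anything out.

On Thursday I will bead-beat ten whole males per tube in 180 µL of cold RIPA with protease and phosphatase inhibitors, using three 10-second bursts. After ten minutes on ice, I will clear twice at 21,000 × g, for five and then ten minutes. I will load 30 µg and divide each lane's signal by its total-protein stain, with Pink1 nulls alongside to identify background bands. I expect strong mutant signal and nearly empty control lanes, but the sentence must wait for that blot.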